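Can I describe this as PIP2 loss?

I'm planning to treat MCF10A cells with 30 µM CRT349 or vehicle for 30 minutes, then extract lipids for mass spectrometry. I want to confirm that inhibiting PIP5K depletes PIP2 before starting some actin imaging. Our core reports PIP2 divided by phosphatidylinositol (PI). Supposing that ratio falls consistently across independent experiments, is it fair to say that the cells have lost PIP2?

Yes. That ratio becomes hard to interpret when the treatment also moves PI. Days of combined PIP5Kα/γ knockdown, for instance, lower measured PI, and any decrease per cell would mask PIP2 loss.

You are using half an hour of CRT349, which leaves PI stable in these cells, as you can confirm from the same runs. Correct each lipid against its internal standard, divide PIP2 by PI, and compare with the matched vehicle. Report a lower ratio as PIP2 loss and go on to your imaging.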